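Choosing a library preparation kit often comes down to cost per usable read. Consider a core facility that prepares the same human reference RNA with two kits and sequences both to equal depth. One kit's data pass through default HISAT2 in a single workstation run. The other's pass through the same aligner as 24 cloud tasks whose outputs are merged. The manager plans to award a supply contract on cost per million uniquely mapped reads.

The denominator must be made comparable before any price is calculated. HISAT2 remembers junctions within a run, and their main effect seems to be offering a read further places to align. A task that sees a fraction of the data overlooks some of these places and labels ambiguous reads unique. The cloud workflow can thus hand its kit an advantage of a percent or two, enough to decide a close bid. Overall alignment rate gives almost no warning, although secondary alignments drop by something like a tenth.

Realign the cloud dataset in one multithreaded process with the workstation's version, index and options. For each kit, divide cost by millions of unique reads from the unsplit run.

Because the size of the effect is not well established across datasets, also compute 100 × (merged − unsplit) / unsplit for the realigned library's unique reads and secondary alignments. This shows how much the computing arrangement contributed. Any lead that vanishes under matched processing should earn the supplier no credit.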